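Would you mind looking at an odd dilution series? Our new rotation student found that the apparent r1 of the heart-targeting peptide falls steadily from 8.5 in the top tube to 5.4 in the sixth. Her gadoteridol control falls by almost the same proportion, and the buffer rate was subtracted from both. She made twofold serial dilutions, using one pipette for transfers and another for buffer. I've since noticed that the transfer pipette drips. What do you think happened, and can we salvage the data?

The dripping pipette is very likely responsible. Short transfers make each dilution more than twofold, and the error compounds, so the lower tubes contain less gadolinium than labelled. The matching gadoteridol drift argues strongly against a peptide problem.

Going from 8.5 to 5.4 over five steps means each tube is about 0.457 times the previous one instead of 0.5, which corresponds to transfers roughly 16% short. Weigh ten water deliveries from each pipette at her settings, since an overdelivering buffer pipette would look the same. Also plot log apparent r1 against tube number. A straight line supports compounding error, whereas a drop mainly in the last tubes suggests too high a buffer rate was subtracted.

The data are probably salvageable. If she kept the tubes, measure their gadolinium by ICP and refit. Otherwise, divide the peptide's apparent r1 by gadoteridol's at each step and multiply by the accepted gadoteridol value for your field and temperature. A constant result is a good provisional estimate, and it should be near 8.5 if both top tubes were accurately prepared without that pipette.

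For publication, I'd repeat it with each tube made directly from an assayed stock by weight. Have the pipette's seal and tip fit checked, and let her know that running the control is what made this easy to diagnose.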